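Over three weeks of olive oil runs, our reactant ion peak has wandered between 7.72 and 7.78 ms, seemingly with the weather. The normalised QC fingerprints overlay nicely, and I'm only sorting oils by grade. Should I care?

No, that is normal, and you can carry on grading. Your range is about 0.8%, and because drift time scales with the pressure in the drift tube, an atmospheric change of roughly 8 hPa would account for all of it. The analyte ions shift in proportion, so normalising to the reactant ion peak (RIP) cancels the effect. Your overlaying QC fingerprints show that this is working.

Keep applying the same normalisation to training oils and unknowns, and run the QC oil at the start and end of each batch. I would only investigate if you saw one of these changes:

1. The RIP moves steadily in one direction or jumps regardless of the weather, particularly if its shape changes. Check for moisture from a spent gas filter or leak, then check drift tube temperature and gas flow.
2. The RIP height in blanks falls well below its usual range. That usually means carryover or contamination, so run a cleaning cycle and repeat the blank.
3. The normalised QC stops overlaying or receives the wrong grade. Try a fresh aliquot first. If the shift is in retention time, check carrier flow and column temperature, since RIP normalisation does not correct that axis.

Over a long study, the QC oil itself can oxidise and mimic instrument drift, so it is worth freezing single-use portions in nearly full amber vials now.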